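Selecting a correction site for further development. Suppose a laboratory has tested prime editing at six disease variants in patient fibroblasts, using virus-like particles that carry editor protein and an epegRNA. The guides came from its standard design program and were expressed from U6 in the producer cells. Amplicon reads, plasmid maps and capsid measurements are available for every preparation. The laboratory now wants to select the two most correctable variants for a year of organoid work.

The natural first step is to rank the variants by percentage edited. That ranking may partly reflect how the guides were built. Design programs often prepend a G for U6 transcription when the protospacer starts with another base, giving a 21-nucleotide spacer. Particles supply one brief dose of editor, with guide often limiting, and the extra base can cost roughly three- to fivefold at some targets, probably in part through weaker loading.

Before ranking, compare each encoded spacer with the 20 bases immediately upstream of its PAM, counting any G contributed by the vector or overhang. Rebuild extended guides as native 20-mers, even those starting with T. Ideally, also build a version with G replacing position one.

Produce the old and new versions together, run replicated dose series at matched particle numbers, and sequence after about three days. Divide correctly edited, indel-free reads by all aligned reads, then rank the variants by their best guides below saturation.

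Do not simply multiply the old scores by a correction factor. The evidence covers few targets, and the penalty varies with sequence.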